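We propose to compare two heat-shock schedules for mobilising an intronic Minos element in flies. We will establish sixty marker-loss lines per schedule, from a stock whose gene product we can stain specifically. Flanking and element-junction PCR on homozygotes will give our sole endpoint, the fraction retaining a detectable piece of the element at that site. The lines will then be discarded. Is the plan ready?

Classifying excisions by their bands made me pause, because a rule based on obvious cases misses inconspicuous ones. That matters when the band stands in for something else. In a mutant hunt it stands in for gene function, and a completely excised Minos line with intact exons can still lack detectable protein.

Such lines may arise here too, but your endpoint is leftover element. A line that has lost both element and protein is correctly scored as retaining none, so neither fraction changes. Go ahead with PCR, score both groups identically, and report the two proportions with confidence intervals.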